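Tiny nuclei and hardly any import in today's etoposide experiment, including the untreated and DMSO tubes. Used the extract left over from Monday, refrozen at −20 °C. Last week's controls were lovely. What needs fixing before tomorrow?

The refrozen extract is almost certainly the problem, so use a fresh aliquot tomorrow. Egg extract tolerates a second freeze poorly, especially slow freezing and storage at −20 °C, which damage the membranes and activities needed for nuclear assembly. Failure in the untreated tube means etoposide and DMSO are not the cause. Discard the leftovers, and don't interpret today's drug comparison.

Take an aliquot that has stayed at −80 °C or in liquid nitrogen, ideally from last week's batch. Thaw it just before use, put it straight on ice, add your usual energy mix and cycloheximide, and mix gently without vortexing.

If you can spare one today, run a 10 to 20 µl untreated pilot at your usual sperm concentration and 21 to 23 °C. You should see round nuclei accumulating import substrate by about 30 to 40 minutes, and clear growth by 60. If so, go ahead. If not, check these in order:

- The energy mix may have deteriorated. Use fresh creatine phosphate and creatine kinase, since import and growth need a steady energy supply.
- If your extract is CSF arrested, it may not have entered interphase. Condensed chromatin without an envelope is the clue, so check the calcium addition, usually 0.3 to 0.4 mM.
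- The sperm may be too concentrated or damaged. Recount, and try a new aliquot at about 1,000 per µl.

If it still fails, switch to another proven extract batch or make a fresh one before spending more samples.

Tomorrow, split one master mix among all the tubes, keep DMSO matched and at or below 1%, and look at the control nuclei before starting any chromatin isolations. When you next make extract, snap freeze it in aliquots sized for a single experiment so there is nothing left to refreeze.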